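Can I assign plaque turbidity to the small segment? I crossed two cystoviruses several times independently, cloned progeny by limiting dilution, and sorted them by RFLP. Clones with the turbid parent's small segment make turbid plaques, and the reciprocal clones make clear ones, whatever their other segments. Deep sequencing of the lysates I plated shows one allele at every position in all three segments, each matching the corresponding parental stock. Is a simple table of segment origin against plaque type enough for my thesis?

A segment map is only as reliable as the genotypes of the stocks actually tested, and yours are well established. Go ahead with the table.

Trouble arises when dilution cloning and restriction patterns are the only evidence of what a stock contains. More than one particle can found a culture, the digest can overlook the second version of a segment, and mutations outside the cutting sites go unseen. In that position, you would need to sequence and re-purify before drawing a conclusion.

You, however, have reads covering every segment of the same lysates you plated. They show neither a second parental version nor any departure from the parents, so another round of purification would add little.

Give each clone a row showing its cross, the origin of its three segments and its plaque type. Point out that only the small segment agrees with turbidity throughout, in both directions and across independent crosses. Put the sequencing coverage in your methods, and state that the difference in turbidity between these parents maps to the small segment.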